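A molecule can be abundant yet poorly detected if its recognition site is covered. In fixed cells, vesicles that fail to stain with a precursor-specific antibody seem to contain processed protein. The pattern persists without detectable processing, however, possibly because the precursor's site is folded away.

Amyloid fibrils formed alongside an amphipol polymer offer a second example. Electron microscopy shows them readily, while their usual dye hardly responds, possibly because a polymer coat excludes it.

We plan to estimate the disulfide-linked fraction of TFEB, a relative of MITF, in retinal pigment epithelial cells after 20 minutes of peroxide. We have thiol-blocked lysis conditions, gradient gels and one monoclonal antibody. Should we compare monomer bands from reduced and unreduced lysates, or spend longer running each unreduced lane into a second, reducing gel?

The first option infers one form from missing signal for another, so anything merely unrecognised is scored as converted. Oxidised monomer could be overlooked like the precursor or fibrils, making complexes seem dominant.

With MITF, a band that disappears and returns with DTT can leave most protein at monomer size, probably masked. For TFEB this is only a suspicion, which the second option, a diagonal gel, should settle. Blot one non-reducing lane directly. Reduce its excised duplicate, starting at 500 mM DTT for 15 minutes at 65 °C and titrating until recovery levels off, then run the second gel and blot. Hidden monomer should reappear on the diagonal. Estimate complexes from the spots below the diagonal, divided by those spots plus the monomer spot.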